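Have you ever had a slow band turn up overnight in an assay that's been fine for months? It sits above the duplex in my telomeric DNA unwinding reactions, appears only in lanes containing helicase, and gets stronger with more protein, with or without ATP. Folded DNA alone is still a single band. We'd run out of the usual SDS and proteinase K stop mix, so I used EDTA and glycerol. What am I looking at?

You're almost certainly looking at helicase still bound to the DNA. EDTA stops ATP-driven unwinding by chelating magnesium, but it leaves the protein folded, so without SDS and proteinase K your assay has become a gel shift. That explains why the band grows with protein and doesn't need ATP.

To confirm it, split one reaction at your highest helicase concentration. Stop half with EDTA and glycerol, and give the other half final concentrations of about 20 mM EDTA, 0.5% SDS and 0.5 mg/ml proteinase K for 15 minutes at your reaction temperature. Run them side by side with a no-enzyme control.

- If the band disappears and its signal returns to the substrate or product, it was bound protein, and restoring your usual stop mix is the whole fix.
- If it weakens or smears, digestion is probably incomplete, so extend it to 30 minutes with fresh proteinase K.
- If it survives thorough digestion, the protein may be promoting an intermolecular quadruplex. That is much less likely, but such a band should weaken when you use lithium as the monovalent salt.

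If you're waiting for supplies, SDS alone at 0.2 to 0.5% with EDTA is often enough. It precipitates with potassium, especially on ice, so keep those samples at room temperature. If you have neither reagent, try a 100-fold excess of unlabelled, unrelated single-stranded DNA in the stop mix to compete the helicase off, although a tight quadruplex binder may hold on.

I'd repeat any of these reactions that you need numbers from. The shifted band can contain both substrate and unwound strand, so either ignoring it or counting it as product could bias the fraction unwound.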